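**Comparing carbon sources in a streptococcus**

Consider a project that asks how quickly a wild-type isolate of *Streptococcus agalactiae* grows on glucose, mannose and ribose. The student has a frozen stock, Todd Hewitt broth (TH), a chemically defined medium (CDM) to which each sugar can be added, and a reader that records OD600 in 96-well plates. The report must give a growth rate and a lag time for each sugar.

Plan for as few generations in CDM as possible. Acclimating the starter there seems sensible, but within one to three overnights, mutants of FabT, the repressor of fatty acid synthesis, can reach a fifth of the population or more. The curves may then exaggerate wild-type growth or disagree between replicates.

1. Streak onto TH agar, and grow at least three colonies separately for one night in TH.
2. Dilute into fresh TH, harvest near OD600 0.4, and keep a reference pellet.
3. Wash twice with sugar-free CDM. Inoculate each test medium, and a control without sugar, at about 0.05.
4. Omit the first one or two doublings and fit the linear region of ln OD against time. Report lag separately.
5. If the slope never settles, repeat with a same-day CDM step of two or three doublings. Total the generations over all CDM steps, counting each as log2(final OD/starting OD).
6. Amplify and sequence *fabT* from the inoculum and every condition's endpoint, using whole populations. Inspect for double peaks or the overlapping traces that follow a frameshift. The mutant fraction is approximately M/(M + W), where M and W are the mutant and wild-type peak heights. Variants each below about 15–20% can escape detection.
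7. Investigate late growth, diverging replicates or improvement with passage by regrowing the cells in TH and retesting. Physiological adjustment should reset, whereas a mutation persists.

When long culture in CDM is unavoidable, passage wild-type controls alongside and sequence their genomes too, so that the medium's effects are not credited to a treatment.

Support for these precautions is limited to one strain background in a low-potassium, glucose-based CDM. Effects on sugar comparisons are unmeasured, and adding lipids is an untested remedy. For another strain or formulation, sequence triplicates after one and three passages in both media. If they stay wild type, CDM preculture is reasonable.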